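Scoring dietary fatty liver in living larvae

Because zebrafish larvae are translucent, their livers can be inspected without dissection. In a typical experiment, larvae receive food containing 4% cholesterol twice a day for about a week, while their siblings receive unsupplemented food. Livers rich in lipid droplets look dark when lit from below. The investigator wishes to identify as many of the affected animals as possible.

Most people first score the larvae straight from feeding, or after a single day's fast, reasoning that a longer wait would use up the fat. In fact, opacity deepens across two days without food. Either shortcut can miss a quarter or more of responders, and raising the cholesterol dose does not reliably reveal them.

Schedule the final meal two days ahead of imaging. Move both diet groups into clean water and leave them unfed for 48 hours. Then anesthetize and photograph them under identical illumination, exposure and white balance. Supplement the visual score with the ratio of mean gray values, liver over adjacent muscle, which decreases as the liver darkens.

Controls must remain clear, since extended starvation can also produce steatosis. Verify fat in some animals with a lipid droplet reporter or Oil Red O, and report fasting-associated steatosis together with the fast's length. The best interval is not precisely known, so confirm it in your stock by following individuals at 0, 24 and 48 hours.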